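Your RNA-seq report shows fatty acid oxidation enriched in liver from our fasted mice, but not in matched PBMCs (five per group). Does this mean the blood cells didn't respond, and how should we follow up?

No, fatty acid oxidation may simply be the wrong readout for mouse PBMCs. After a 24-hour fast, the PPARα targets Cpt1a and Slc25a20 can stay flat in these cells and Plin2 can fall, while the SREBP-1 lipid synthesis pathway is repressed as insulin drops. This varies between labs, so check it in our data. The PBMC response is also usually much smaller than the liver's, so five per group could easily miss it. Fasting changes the circulating cell mix too, which can mask changes within cells.

I'd follow up in this order:

1. Plot Srebf1, Insig1 and Scd1 for each mouse, looking for a fall, alongside Cpt1a, Slc25a20, Pdk4, Acadvl and Plin2, and examine fold changes with confidence intervals. Wide intervals mean the result is inconclusive, while tight ones around no change argue against a substantial response in those genes. Check depth, globin reads, batch and outliers too.

2. Test both pathways using all ranked genes, for example with GSEA, because small coordinated shifts can miss significance cutoffs.

3. Check glucocorticoid targets such as Fkbp5 and Tsc22d3, since the cells may have registered the fast through another pathway. Look at monocyte, B cell and T cell markers for composition shifts.

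4. If there is a trend, test a few preselected genes by qPCR in a new cohort. Ten to twelve mice, each sampled fed and after a 24-hour fast at the same clock time, is a reasonable start, refined using our observed variance. Add blood ketones and flow counts, and sort cells if composition changes substantially.

For now, I'd write that "fatty acid oxidation enrichment was detected in liver but not in PBMCs." Claiming that the tissues respond differently needs a tissue by fasting interaction test that accounts for mouse.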